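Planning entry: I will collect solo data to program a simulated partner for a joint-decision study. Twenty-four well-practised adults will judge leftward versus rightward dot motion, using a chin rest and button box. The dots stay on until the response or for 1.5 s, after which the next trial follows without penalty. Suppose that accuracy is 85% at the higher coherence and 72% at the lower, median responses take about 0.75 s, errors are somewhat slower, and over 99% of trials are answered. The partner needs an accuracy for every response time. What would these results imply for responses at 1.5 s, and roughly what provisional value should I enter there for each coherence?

I picture a trial still running at 1.4 s. The participant has watched for a long time without collecting enough evidence to commit. With a fixed decision threshold and constant evidence quality, late answers would be as accurate as early ones, giving 85% and 72%. Slower errors argue against that, although variation in evidence quality could explain them while leaving late accuracy comfortably above chance.

So I need to consider how many trials should run out of time. Allowing about 0.35 s for perception and movement, the median decision takes 0.4 s. A fixed threshold produces a long tail, which would leave something like 5–10% unanswered at 1.5 s. I have under 1%. Dropping so few trials cannot distort overall accuracy much, but their scarcity suggests that something is forcing slow decisions to finish.

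The likeliest cause is that people demand less evidence as time runs out, an effect that some labs find and others do not. There is no penalty for missing, but practised participants know the timing and understand that they are meant to answer. If their threshold shrinks enough to catch nearly every trial, it must be low at the deadline. Trials with strong evidence have already ended, so the last answers rest on almost none, at either coherence. Longer viewing does not rescue this selected remainder.

Could lapses or equipment explain it instead? Lapses would tend to add omissions and late guesses, and button timing errors are far too small. My real limitation is that very few responses will fall near 1.5 s, making the endpoint an extrapolation.

I will treat responses at 1.5 s as essentially guesses, entering about 52% for the higher coherence and 51% for the lower, with both curves declining smoothly to those endpoints. I am fairly confident of near-chance accuracy, though not of the exact figures.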